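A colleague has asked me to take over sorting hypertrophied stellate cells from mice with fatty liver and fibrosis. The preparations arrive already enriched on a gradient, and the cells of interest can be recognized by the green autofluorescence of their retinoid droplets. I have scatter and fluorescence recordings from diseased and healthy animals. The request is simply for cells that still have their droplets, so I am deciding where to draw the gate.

I should resist chasing the strongest scatter. Green cells at that extreme usually leave the sorter opaque and lacking separate droplets, while remaining bright enough to look pure on reanalysis. My gate therefore needs an upper limit that keeps only the medium side-scatter band. To see that band, I will switch side scatter to a linear scale, ideally reading it at 561 nm. Microscopy of small test sorts will show me where opaque cells take over in my material. Even below that limit, I can count on only about half being intact.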